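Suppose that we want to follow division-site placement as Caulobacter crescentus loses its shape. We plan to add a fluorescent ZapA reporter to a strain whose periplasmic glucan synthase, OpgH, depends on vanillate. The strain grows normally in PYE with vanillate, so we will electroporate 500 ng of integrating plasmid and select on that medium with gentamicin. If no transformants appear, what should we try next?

Although the reporter is routine, its recipient has an altered protective system. Such cells may manage steady growth in a demanding environment, yet fail when transformation and selection are added. Here the system is the glucan that protects the envelope, and the demand probably comes from the low osmolarity of PYE. Empty plates could lead us to discard a useful reporter as toxic, and plating more cells is unlikely to help.

The next thing to change is the medium. OpgH depletion strains and their derivatives should be built in M2G with inducer, however well they grow in PYE. Grow the recipient in M2G with 0.5 mM vanillate, and keep to that combination for recovery, selection and patching, because the vulnerable step is unknown. Incubate plates at 30°C for three to five days, adjusting by colony size. The verified reporter strain can then go back into PYE with vanillate.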